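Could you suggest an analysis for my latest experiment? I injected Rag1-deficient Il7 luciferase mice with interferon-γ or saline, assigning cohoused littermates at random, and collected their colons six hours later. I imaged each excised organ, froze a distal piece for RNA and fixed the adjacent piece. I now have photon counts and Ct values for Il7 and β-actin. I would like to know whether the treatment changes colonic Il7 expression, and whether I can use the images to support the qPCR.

Yes, you can compare both readouts with the saline group in the usual way.

These assays can part company when a treatment changes the number of producing cells. For example, eight to twelve weeks after lymphopenic mice receive T cells, the intestine can be dimmer while colonic Il7/β-actin is higher. Consumption of IL-7 shrinks the overgrown epithelium, a loss that dominates imaging but largely cancels in qPCR, and apparently lifts receptor-dependent repression of Il7. Reports on that pattern are mixed, so verify it yourself if you move on to transfers.

Your colons were collected after six hours. That is too soon for hyperplasia to develop or regress, so randomized littermates should have comparable producer numbers. A change in light can be read as a change in reporter expression, with no correction for cell number.

1. Confirm that the images are unsaturated and share the same settings and interval after luciferin.
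2. Outline each colon consistently, subtract background and record total photon flux.
3. Check primer efficiencies and negative controls, and confirm that β-actin Ct values are stable across groups at equal RNA input.
4. Average the technical replicates and calculate ΔCt = Ct(Il7) − Ct(β-actin) for each mouse.
5. Subtract the saline group's mean ΔCt from the treated group's mean to obtain ΔΔCt. With efficiencies near 100%, the fold change is 2^(−ΔΔCt).
6. Compare log flux and ΔCt between groups, using the mouse as the unit and accounting for litter. Report both fold changes with confidence intervals.

Expect agreement in direction, although the sizes may differ because luciferase protein and Il7 mRNA turn over at different rates. If they agree, present the images as support for the qPCR. Describe your result as Il7 expression, since neither assay measures available IL-7 protein.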